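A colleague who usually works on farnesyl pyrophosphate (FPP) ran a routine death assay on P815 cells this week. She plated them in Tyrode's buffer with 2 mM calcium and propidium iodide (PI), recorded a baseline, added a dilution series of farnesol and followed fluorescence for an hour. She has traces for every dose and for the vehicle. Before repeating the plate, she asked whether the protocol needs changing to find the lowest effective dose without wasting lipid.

Keep the protocol, with calcium in the buffer from the start.

The order of addition would matter if she were dosing FPP. That lipid needs extracellular calcium to kill, yet can precipitate in buffers containing it, probably reducing the amount that reaches the cells. To economize on FPP, one gives it in calcium-free saline for 10 minutes and then adds CaCl₂ to 2 mM. Her plate, however, received farnesol. This uncharged alcohol has no pyrophosphate group to form an insoluble calcium salt, so there is no such loss to prevent.

She can repeat the experiment as follows.

1. Wash the cells twice and resuspend them in her usual Tyrode's buffer with about 2.5 µg/mL PI.
2. Plate 100,000 cells in 80 µL per well, allowing for replicates, vehicle controls and a detergent control that shows the dye is working.
3. Record baseline fluorescence near 531 nm excitation and 632 nm emission.
4. Add 20 µL of freshly diluted 5× farnesol and mix, keeping the final solvent concentration equal across wells.
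5. Read immediately and then about every 30 seconds for an hour.
6. Divide each trace by its own baseline, and take the lowest dose that reproducibly rises above vehicle.

Farnesol is oily and poorly soluble in water, so she should look for droplets at the highest doses, as she would with any hydrophobic compound. Withholding calcium would not cure those. She should also choose her range from the farnesol traces themselves, since doses and timings for FPP do not carry over to another molecule. If a trace stays flat, it means only that she detected no membrane damage within that hour.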